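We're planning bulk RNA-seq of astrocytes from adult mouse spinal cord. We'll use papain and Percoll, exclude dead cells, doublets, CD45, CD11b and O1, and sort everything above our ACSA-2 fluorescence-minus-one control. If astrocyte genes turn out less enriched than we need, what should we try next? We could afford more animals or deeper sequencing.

Before buying either, consider that one marker is defining your cells in a tissue where its exclusivity needs testing. Markers taken into new settings can select additional populations, and more sampling just measures the mixture better. In worms, the neuronal rab-3 promoter can also become active in the ageing gut, so intestinal effects may be credited to neurons.

Your equivalent of the gut could be weakly stained material, diluting astrocyte transcripts and adding foreign ones. In adult mouse brain, ACSA-2-intermediate events bring neuronal and endothelial RNA past your very exclusions, despite poor neuron survival. Taking only ACSA-2-high cells there can leave both very low.

For cord, that is a suspicion to test. Look for high and intermediate populations, and see whether their scatter differs as it does in brain. Run qPCR for Aldh1l1, Snap25 and Pecam1 on high-only, combined and unsorted samples. If I'm right, dropping the intermediate events should reduce the last two while preserving Aldh1l1 enrichment. In that case, switch to high-only collection for every sample.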